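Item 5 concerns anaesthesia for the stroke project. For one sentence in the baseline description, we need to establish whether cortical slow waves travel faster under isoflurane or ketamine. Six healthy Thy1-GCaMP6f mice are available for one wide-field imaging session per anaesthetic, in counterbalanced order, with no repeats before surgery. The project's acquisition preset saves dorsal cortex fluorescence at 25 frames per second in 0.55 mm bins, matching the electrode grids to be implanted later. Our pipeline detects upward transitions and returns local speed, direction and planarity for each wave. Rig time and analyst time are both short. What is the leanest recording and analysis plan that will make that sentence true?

With every mouse receiving both drugs in counterbalanced order, we have animal differences and order reasonably covered. Six pairs can reveal a large, consistent effect, provided we count mice as the replicates. The indicator is slow, but its kinetics are shared across sessions, and anaesthetic depth means our sentence simply applies to the doses used.

Sampling needs more thought. A wave moving at 30 mm/s crosses a 0.55 mm bin in 18 ms, less than half our frame interval. Interpolated transition times can recover such delays, but local speed is the inverse of a timing gradient, so anything that flattens the gradient inflates it. Coarse bins average away small bends and separate activation sites, making a complicated wave look smooth and fast.

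Would that cancel in a paired comparison? It would if both drugs produced similarly shaped waves, but we cannot assume that. If one gives broad fronts and the other fragmented ones, binning could create, hide or reverse a speed difference. Planarity from the same bins cannot reassure us, because it has been smoothed too. Matching the future electrodes is useful, but does not make a speed independent of the grid.

Finer pixels are noisier and do not improve frame timing, so they are not automatically the truth either. Their value is that we can bin them afterwards and see whether the ranking survives. That costs storage and one more pipeline run, whereas saving only the preset is irreversible.

We will record the twelve sessions for ten stable minutes each at 25 frames per second, saving pixels of about 0.1 mm. Run the pipeline at that resolution and rebinned to 0.55 mm, comparing paired mouse medians. Name a faster anaesthetic only if both confidence intervals exclude zero in the same direction; otherwise write that no consistent difference was established. Binning bias is plausible here, but unproven.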